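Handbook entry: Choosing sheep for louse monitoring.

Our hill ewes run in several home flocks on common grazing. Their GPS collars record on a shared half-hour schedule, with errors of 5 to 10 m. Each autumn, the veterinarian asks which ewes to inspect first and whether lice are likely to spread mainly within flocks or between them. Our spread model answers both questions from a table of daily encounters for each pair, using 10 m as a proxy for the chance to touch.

The usual first move is to interpolate every track and feed the resulting encounters straight into the spread model. This can distort both answers. Interpolation finds brief meetings between flocks, yet may remove more encounters between flock-mates than it adds, making within-flock spread look too weak.

1. Build the raw table first, because losses are invisible without a baseline.
2. Fit a continuous-time movement model to each ewe and predict at shared one-minute steps. Compare the displacement from her fixes with 10 m. Each ewe is smoothed without regard to her neighbours, so small shifts can separate them.
3. Mark simultaneous positions within 10 m. If the model includes transfer on shed wool, also weight later visits within that distance by exp(−lag/T), with T the mean persistence of lice there. Keep each direction separate, since only the later visitor is exposed.
4. Reduce direct encounters to one per half hour containing any close minute, then calculate daily rates. This removes the inflation from extra time steps. It does not protect observed encounters, because a shift can last the entire window.
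5. Audit every pair against the raw table before running the spread model. This step matters most. List new, vanished, higher and lower pairs within flocks and between flocks, and read off predicted distances at raw encounters. A network with more links can still carry less total contact.
6. Where flock-mates lose encounters, run the spread model with both tables and report both inspection lists. Flag rankings that change, as neither table is ground truth. Use the predictions to locate rare meetings between flocks. A joint movement model is a possible but unproven remedy.
7. Vary the fit and try 5 and 15 m. Thin simulated flocking tracks to half-hour fixes and count missed and false encounters, since success with independent wanderers does not establish accuracy for sheep.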